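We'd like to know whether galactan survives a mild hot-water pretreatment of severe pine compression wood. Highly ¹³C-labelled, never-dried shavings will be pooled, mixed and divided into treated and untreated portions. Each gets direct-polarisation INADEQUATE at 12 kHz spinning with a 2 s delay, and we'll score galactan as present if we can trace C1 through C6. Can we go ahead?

Variation between trees would ordinarily be my first question, but your pooling deals with it. Look instead at the scoring rule, which equates being present with being visible to a mobility filter. Such filters pass over whatever the matrix holds tightly, so retained material can look like lost material.

Compression-wood galactan is already relatively immobile and disordered before any treatment. Its broad lines run into cellulose, and even your untreated control will give an incomplete trace. You could score both portions as negative with plenty of galactan in each.

Change to cross-polarisation proton-driven spin diffusion with 30 ms mixing, and put galactan-poor opposite wood through the same treatments and measurements. For each condition, subtract its slices from the compression-wood slices at 78.5 and 69.5 ppm, the C4 shifts of 4-linked and terminal galactose. Begin with the cellulose peaks at 89 ppm matched, and look for a full galactose pattern that persists as you adjust the scale. Establish this on untreated wood first, as heating may change the spectra. The difference identifies galactan, but use sugar analysis to confirm any loss and measure its size.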